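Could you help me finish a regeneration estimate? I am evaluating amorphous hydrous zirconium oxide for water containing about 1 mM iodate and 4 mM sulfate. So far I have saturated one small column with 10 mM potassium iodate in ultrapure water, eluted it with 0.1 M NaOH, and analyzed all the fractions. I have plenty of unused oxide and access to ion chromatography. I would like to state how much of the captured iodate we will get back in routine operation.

An estimate taken straight from that column would probably be too low. Concentrated iodate without competitors leaves roughly a tenth to a fifth of the load resistant to alkali. With water like yours, expect much less uptake but almost complete release. Subtracting your residue as a fixed amount per gram would be even more misleading, because it could cancel the entire working load. The residue depends on how the column was loaded, so the first step below matters most.

1. Pack a weighed portion of unused oxide and feed it your actual water, or a match for its iodate, competing ions and pH. Include the sulfate, since chloride and nitrate compete too weakly to replace it.
2. Collect fractions until the outlet settles at the inlet concentration. Calculate q = Σ(C₀ − C)ΔV/m, where C₀ and C are inlet and outlet iodate, ΔV is fraction volume and m is oxide mass. Sulfate may push bound iodate off and drive C above C₀, so keep those negative terms.
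3. Rinse briefly and elute with 0.1 M NaOH until hardly any iodate emerges. Recovery is the amount eluted divided by qm. If some is missing, analyze the solid for iodine, using a parallel column if necessary.
4. Rinse again and run 0.1 M HCl until outlet and inlet pH agree. This reprotonates the exchange sites. Salt or alkali alone will leave much of the capacity unavailable.
5. Run several cycles and report the first on its own, because fresh oxide can return less even when sulfate is present.

Sulfate may occupy the sites that would otherwise hold iodate irreversibly, but its effect has not been separated from that of dilution. You can check by loading at 1 and 10 mM iodate, each with and without sulfate, and eluting identically. Measure again if you move to trace iodate, sulfate-free water or long contact times.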